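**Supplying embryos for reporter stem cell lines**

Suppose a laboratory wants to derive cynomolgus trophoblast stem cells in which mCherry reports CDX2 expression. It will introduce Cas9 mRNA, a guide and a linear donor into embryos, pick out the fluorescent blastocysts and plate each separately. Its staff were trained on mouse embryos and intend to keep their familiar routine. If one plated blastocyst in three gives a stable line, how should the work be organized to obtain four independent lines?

Four lines require about twelve positive blastocysts on that assumption. The number of embryos to inject is therefore 12/(b × p), where b is the fraction reaching blastocyst and p is the fraction of those carrying the reporter. Two choices made on the day of fertilization strongly affect this number.

The first is injection stage. Mouse embryos give more knock-ins when injected at two cells than as zygotes, so mouse training encourages waiting. Cynomolgus embryos targeted at CDX2 behave in the opposite way. Zygotes give the highest positive share, two-cell embryos a much lower one and four-cell embryos the lowest. Injecting every blastomere does not close the gap. A laboratory that keeps mouse timing spends more scarce oocytes on each line.

The second is transient knockdown of POLQ, the polymerase behind microhomology-mediated end joining. This pathway shares its end-resection step with homology-directed repair. Degrading POLQ RNA with CasRx raises the reporter-positive rate in cynomolgus embryos by roughly 25 percentage points.

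The procedure begins with a PCR-amplified, purified linear donor whose homology arms are about 800 bp long. Combine it in 10 µl of RNase-free mix so that the donor, Cas9 mRNA and CasRx mRNA are each at 100 ng/µl, while the sgRNA and each of four POLQ guides are at 50 ng/µl. Six hours after sperm injection, check for two pronuclei and deliver 1–3 pl per zygote. Grow the embryos in HECM-9 at 37 °C under 5% CO2, supplementing with 5% FBS from eight cells onward. Identify positive blastocysts by fluorescence, which leaves them intact for plating.

This laboratory should schedule every injection for the day of fertilization, include the knockdown in every mix and collect about twelve red blastocysts for derivation.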